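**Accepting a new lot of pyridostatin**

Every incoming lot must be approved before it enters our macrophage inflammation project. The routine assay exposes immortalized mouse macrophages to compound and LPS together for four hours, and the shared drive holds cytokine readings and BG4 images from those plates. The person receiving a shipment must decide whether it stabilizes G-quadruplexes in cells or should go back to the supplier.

1. **Set up a separate plate without LPS.** Routine plate images cannot justify a rejection. LPS delivered alongside or ahead of good pyridostatin can leave BG4 at baseline, although cytokine suppression persists with co-treatment.
2. **Treat wells with vehicle, the new lot or a trusted lot.** Use the project's cells, working concentration and four-hour incubation so that approval applies to real use.
3. **Score each lot as its mean nuclear BG4 divided by the vehicle mean.** Calculate this within each of three independent runs, because staining brightness drifts between days.
4. **Accept activity when the score is reliably above one.** Question the shipment if it fails while the trusted lot passes. If both fail, troubleshoot the stain first.
5. **Check viability with LPS in separate wells.** A concentration that resting cells tolerate may harm activated ones.
6. **Record the outcome as "stabilizes G4s in unstimulated cells."** The test does not establish what happens during activation. Signal loss with LPS is documented in just one line, so compare vehicle and trusted lot, each with and without LPS, when adopting another.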